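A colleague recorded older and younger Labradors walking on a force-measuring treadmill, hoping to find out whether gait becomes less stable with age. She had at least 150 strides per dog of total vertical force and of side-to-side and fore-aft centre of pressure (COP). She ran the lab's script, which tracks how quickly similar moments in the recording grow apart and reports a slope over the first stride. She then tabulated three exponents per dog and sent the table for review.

The recordings are suitable, but the one-stride fit needs checking. It assumes that one stride covers the same part of every divergence curve. In healthy adult humans on a treadmill, the rapid rise lasts about 0.5–0.75 stride for vertical force, 1.5–2 strides for side-to-side COP and longer still for fore-aft COP. One column of her table could therefore include a plateau while another describes only the start of a rise. Waveform period is no guide, since human fore-aft COP repeats every step yet flattens last.

Those timings are visual estimates and may not hold in dogs, so I would let her own curves set the windows:

1. Keep 150 unfiltered strides per dog and spline-resample to 200 points per stride.
2. Embed each signal using the delay at its own first mutual information minimum. Choose the dimension by false nearest neighbours.
3. Match every point to its nearest neighbour in another cycle, and calculate y(t), the mean natural log of their distance t strides later.
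4. Plot each curve until it flattens, leaving extra time for fore-aft COP.
5. Calculate R = max(y) − y(0), and fit a line between the first crossings of y(0) + 0.1R and y(0) + 0.9R. Its slope is the exponent per stride. This is the main change.
6. Draw each fit on its curve to confirm that it covers the rapid rise, then vary the thresholds and curve length a little. If a long, slow climb supplies most of the height, the rule is unsuitable.
7. Test walking speed as a covariate, because it could obscure an age effect.

This treats the signals consistently, although it has not been shown to be more reliable than a fixed window. She should keep her original slopes alongside the new ones for comparison with published work.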